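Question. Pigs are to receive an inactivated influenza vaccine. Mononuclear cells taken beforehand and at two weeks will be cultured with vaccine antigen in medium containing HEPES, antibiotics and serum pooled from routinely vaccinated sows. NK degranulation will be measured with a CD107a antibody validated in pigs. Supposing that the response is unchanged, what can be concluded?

Model answer. Poor staining across species is unlikely, because the antibody is validated.

However, both samples receive an identical outside source of activity. Wherever such a source largely sets the response, equal readings say little about the treatment.

The sows' IgG probably coats the antigen and triggers degranulation at both visits, so an effect of vaccination could be overlooked. In humans, pooled serum can leave CD107a and CD25 nearly unchanged, with CD25 reflecting IgG and type I interferon more than IL-2. Human findings are mixed, and in pigs this is only a suspicion.

One can conclude only that degranulation didn't detectably change in this serum. To check, compare intact and protein G-depleted portions of the lot: CD107a should fall if IgG contributes. Look for cellular change with IFN-γ in both media, remembering that the human need to stratify by cytomegalovirus status may not transfer. Test antibody effects with paired pre- and post-vaccination plasma on the same baseline cells, separately for each vaccine type.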